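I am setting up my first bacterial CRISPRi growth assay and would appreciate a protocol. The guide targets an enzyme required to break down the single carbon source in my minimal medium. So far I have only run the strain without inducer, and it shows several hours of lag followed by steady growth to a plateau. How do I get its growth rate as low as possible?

Most people would start with inducer already in the wells, reasoning that longer exposure means deeper repression. With your kind of target, that can backfire. Knockdown varies between cells, and those retaining the most enzyme may be the ones that emerge from lag and fill the well.

Let the culture get going on the substrate first. Inoculate with washed exponential cells that have never seen inducer, follow log OD, and dose as soon as it forms a rising line. The same concentration can then push the slowest rate to little more than half of what immediate dosing achieves.

Leave room for over three doublings, because the enzyme already made has to dwindle. For example, if your blank-subtracted plateau is 0.8, induce before 0.1. Keep reading for at least a day and estimate rates from short stretches of the log curve, comparing with an induced non-targeting strain at matching OD.

Include some wells dosed at the start, since the supporting evidence is slim. If you later want the longest lag instead, waiting may not help.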